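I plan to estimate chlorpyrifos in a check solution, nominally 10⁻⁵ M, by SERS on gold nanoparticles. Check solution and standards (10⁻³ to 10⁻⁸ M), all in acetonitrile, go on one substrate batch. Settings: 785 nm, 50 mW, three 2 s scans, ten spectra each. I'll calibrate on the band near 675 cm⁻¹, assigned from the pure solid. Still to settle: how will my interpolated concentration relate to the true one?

The interpolated value should approximate the true concentration. The check solution and standards share the analyte, solvent, substrate batch and acquisition settings, and 10⁻⁵ M lies well inside the calibration range.

The main thing that could undo this is a signal near 675 cm⁻¹ that does not track chlorpyrifos in the same way in both. Acetonitrile's prominent bands, near 380, 920, 1375 and 2250 cm⁻¹, are well clear of it. Adsorption on gold may shift the band from its position in the solid, but the shift will be the same for standards and check, and the band's growth across the standards will confirm that I am following the analyte.

The response will not be proportional over five decades, because the gold surface fills at high concentrations and the signal sinks into noise at low ones. That would prevent interpolation only if the curve were flat around 10⁻⁵ M, which the neighbouring standards will show directly. I will fit the responsive part of the curve. Uneven hot spots add scatter, and averaging ten spectra from different positions cuts that roughly threefold.

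The straightforward reading holds. I expect agreement with the true concentration within the calibration uncertainty, with no built-in bias in either direction. A correctly prepared check should read near 10⁻⁵ M, with an error plausibly of some tens of percent, as a rough estimate.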